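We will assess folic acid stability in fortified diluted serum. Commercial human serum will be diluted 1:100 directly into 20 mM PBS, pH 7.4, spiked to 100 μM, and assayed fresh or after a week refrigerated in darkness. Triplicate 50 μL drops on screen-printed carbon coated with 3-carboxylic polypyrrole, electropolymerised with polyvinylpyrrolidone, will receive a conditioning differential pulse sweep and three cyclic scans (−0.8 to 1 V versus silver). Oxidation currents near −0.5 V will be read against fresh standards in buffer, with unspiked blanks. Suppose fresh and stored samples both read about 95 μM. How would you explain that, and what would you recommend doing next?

Let's put rough amounts side by side. Diluted serum contains about 0.7 mg/mL protein, including about 6 μM albumin, against 100 μM folic acid. Endogenous folate is below a nanomolar, and albumin binds folic acid weakly, so neither matters much. There is enough protein to coat an electrode, so fouling could lower the current relative to buffer standards. But our fresh sample sizes that effect: we added 100 μM and read 95, so the net matrix effect is about 5%, within ordinary electrode variation. To conceal a real storage loss, fouling would have to ease by a matching amount, and it has only about five percentage points to give.

Could something run out or saturate? Each drop holds 5 nmol, equivalent to roughly 1 mC for a two-electron reaction. Peaks of microamps lasting seconds turn over around a percent of that, and our signal largely comes from reoxidising folic acid reduced at the negative end of the sweep. Depletion is therefore small and shared by the standards. Surface saturation could hide a loss, but we would see it as a flattened calibration curve.

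We should also ask whether breakdown products could keep the signal up, since cleavage leaves an electroactive pterin ring. That would require appreciable cleavage, which is driven mainly by light, heat or harsh chemical conditions. A week in the cold and dark at pH 7.4 should cause very little.

Our best explanation is that recovery is about 95% and folic acid has undergone no detectable loss over the week. We can keep the buffer calibration, provided 100 μM lies within its responsive range. Next, we should test the lower concentrations and longer storage times we actually need, adding an HPLC comparison with a deliberately light-degraded sample if we want a formally stability-indicating assay. The conclusion applies to fortified, hundredfold-diluted serum, and does not extend to the more labile native folates.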